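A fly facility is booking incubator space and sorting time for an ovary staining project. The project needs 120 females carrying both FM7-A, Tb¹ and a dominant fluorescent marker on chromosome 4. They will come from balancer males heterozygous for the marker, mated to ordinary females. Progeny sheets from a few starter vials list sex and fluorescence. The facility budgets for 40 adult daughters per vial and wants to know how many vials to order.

The order depends on the marked fraction of daughters, p. Assuming one half gives six vials, but that treats the balancer as a single chromosome.

First, write out the father. FM7-A is an X;4 translocation. Ts(1) bears Bar and Tubby, while the unmarked Ts(4) joins a fourth chromosome to the rDNA and the essential X tip. A male needs both, so he is Ts(1)/Y; Ts(4)/marker. Yield cannot be raised by making him homozygous for the marker, because that kills him.

Second, follow his sperm. Regular daughters all receive Ts(1). A fraction t of these sperm carry the marker, and the remaining 1 − t carry Ts(4).

Third, apply survival. Marked daughters have only their mother's X tip and survive at a rate v relative to their sisters. The adult classes stand in the ratio tv to 1 − t, giving p = tv/(tv + 1 − t).

Fourth, convert to vials. The facility must sort 120/p daughters, which takes 120/(40p) vials. If segregation is even and about half the marked daughters are lost, p is one third and nine vials are needed. That survival figure is only a loose guide, and t could matter far more. Because rDNA mediates X–Y pairing, Ts(4) might tend to move away from the Y and accompany Ts(1). The value of t is unmeasured, but a purely illustrative t = 0.1 would give p = 1/19 and require 57 vials.

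Fifth, replace these guesses with the starter counts. Divide marked daughters by all daughters, leaving out sons, whose ratio can differ. Calculate the lower limit, L, of a 95% binomial confidence interval.

Finally, confirm that the starter vials really yield 40 daughters each, and order 120/(40L) vials, rounded up. If L is near zero, enlarge the pilot or redesign the cross before booking space.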